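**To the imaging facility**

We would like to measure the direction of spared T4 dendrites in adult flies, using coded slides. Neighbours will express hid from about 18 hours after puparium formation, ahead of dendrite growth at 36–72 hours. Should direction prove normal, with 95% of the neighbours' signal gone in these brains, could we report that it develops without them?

**Reply**

Observer bias is the familiar objection to such scoring, and your coded slides deal with it.

Your claim, though, requires absence at a time you won't observe. Cells that a method hasn't reached remain active while being left out of the account. Tracing in mouse cortex has such a blind spot: small injections miss a class's earliest-born neurons, so its early contribution is wrongly excluded.

Here, neighbours could orient the dendrite and vanish afterwards, leaving a false impression of independence.

So please don't report that yet. Removal by Hid can take days, and with your onset about half the membrane signal may remain when growth ends. Another driver with the same adult result may clear much sooner. Send us membrane-GFP brains at 36, 54 and 72 hours from your driver, one starting near 0 hours, and age-matched controls, all with neuropil counterstain. Choose on the loss in those samples, with layers intact, and limit your claim to stages when little remains.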